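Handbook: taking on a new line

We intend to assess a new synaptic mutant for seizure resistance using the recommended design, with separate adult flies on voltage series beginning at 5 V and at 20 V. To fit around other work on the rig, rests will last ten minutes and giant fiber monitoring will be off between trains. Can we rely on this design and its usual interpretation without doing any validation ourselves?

The longer rests and the lack of continuous monitoring are what stand out. With five-minute rests and monitoring at 10 V every 2 s, few pan-neuronal AP-2µ knockdown flies seize on a 5–30 V ladder and most seize on a 20–30 V ladder. The schedule is the likely, though unconfirmed, cause. You cannot assume the same gap in your line or under your timing. The two-ladder design is itself the check you need, provided you run all of it.

1. Collect fresh mutants and matched controls. Previously stimulated flies would bring a history into the comparison.
2. Randomly split each genotype between the ladders within every session. This keeps differences between days from looking like a schedule effect. Controls cannot stand in for mutants, because the gap varies by genotype.
3. Give one group 5, 10, 15, 20, 25 and 30 V, and the other 20, 25 and 30 V. Use your intended rests and monitoring settings in both, so that the answer applies to your assay.
4. Within each genotype, divide the number seizing by 30 V by the number tested on each ladder. Compare these fractions with a confidence interval for their difference. They should match if thresholds are fixed, which a single ladder cannot show.
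5. Report first-seizure voltage separately, for low-start responders only. A fly that seizes at an opening 20 V might also have seized at less.
6. If the high start gives more seizures and you need the reason, add flies that wait mounted before starting at 20 V. Match the low start's delay, which is 30 minutes here. Ready seizures implicate the weak trains, while few seizures show that waiting is enough.
7. Where the ladders agree in both genotypes, use one for further measurements of the fraction seizing. Where the high start gives more seizures, report schedule dependence and do not assign high thresholds to low-start non-responders.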